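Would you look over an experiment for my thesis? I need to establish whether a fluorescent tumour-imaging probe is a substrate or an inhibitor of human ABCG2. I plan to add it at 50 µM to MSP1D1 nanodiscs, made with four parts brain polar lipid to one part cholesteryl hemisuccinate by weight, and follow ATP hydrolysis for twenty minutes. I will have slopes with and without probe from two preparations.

Set aside some protein for liposomes, because a shallower slope in those discs will not answer your question. Topotecan at 50 µM gives a shallower slope there too, yet ABCG2 transports it and is stimulated by it in liposomes. Whether your probe shares that behaviour has to be tested.

Should the probe slow the discs, this is one usable follow-up. Make liposomes with 4:1 brain polar lipid to cholesterol and 100:1 lipid to protein, each by weight. Assay them at 37 °C with 2 mM ATP and 10 mM MgCl₂, with and without 50 µM probe. Use only the probe-free liposomes as their reference, as the discs run much faster to begin with.

Next, measure how much probe enters the liposomes with ATP present and absent. For a positive control, use 50 µM estrone-3-sulfate with tritiated tracer at 30 °C, with 2 mM ATP and 5 mM MgCl₂. Check that you can retain and detect trapped probe, since apparently empty vesicles alone do not exclude transport. If ATP drives uptake, write the probe up as a substrate.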